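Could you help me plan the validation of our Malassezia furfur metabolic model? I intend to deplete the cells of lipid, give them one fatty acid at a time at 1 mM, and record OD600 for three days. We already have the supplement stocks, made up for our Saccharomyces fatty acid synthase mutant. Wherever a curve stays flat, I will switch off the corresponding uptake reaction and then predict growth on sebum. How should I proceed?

The usual Saccharomyces recipe dissolves fatty acids in Brij-58, in which starved M. furfur fails to grow even on 1 mM oleic or palmitic acid. You would switch off working reactions. Weak growth in older Brij protocols may have been lipid carry-over.

Remake the stocks to give 1% final Tergitol NP-40, which permits efficient growth on both acids and none alone. Evidence across strains is thin, so first compare both carriers with and without palmitic acid. Constrain the model only once palmitic acid in Tergitol supports growth and Tergitol alone stays clear.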